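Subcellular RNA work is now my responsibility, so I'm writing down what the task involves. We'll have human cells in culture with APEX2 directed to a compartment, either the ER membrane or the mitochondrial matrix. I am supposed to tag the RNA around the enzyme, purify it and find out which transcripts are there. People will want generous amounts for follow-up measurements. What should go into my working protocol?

My first instinct is to copy the protein procedure, with 0.5 mM biotin-phenol and a minute of peroxide. But that concentration limits RNA yield in both compartments, so the probe is my biggest decision.

Turning biotin-phenol up to 5 mM buys more RNA at the price of substantially more off-target material. With 5 mM biotin-aniline, recovery goes up and off-target recovery doesn't rise substantially. Perhaps its radicals are quenched before they travel far, or perhaps biotin-phenol just makes more radicals. My choice is the same either way.

As for timing, a 10-second pulse keeps specificity and nearly all the yield. The concentrated probe alone barely affects viability, though the complete reaction reduces it. Any construct I build should carry L242F, which gives roughly 1.5–2 times the recovery in HEK293T cells. Existing matrix lines are still useful, because ordinary APEX2 also gives more mitochondrial RNA with 5 mM biotin-aniline than with the protein recipe's probe.

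At the bench, I'll work in this order:

1. I'll grow the cells to around 90% confluence and give them 5 mM biotin-aniline for 30 minutes at 37°C.
2. Meanwhile I'll prepare the quencher, which is 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox, and set it within reach.
3. I'll add hydrogen peroxide to 1 mM, time 10 seconds and quench three times.
4. TRIzol goes on immediately. The extracted RNA gets DNase I for 30 minutes at 37°C and then a cleanup.
5. For every 50 µg of RNA, I'll use 10 µL of blocked streptavidin beads and allow 40–50 minutes for binding.
6. I'll wash first in 1 M NaCl buffer, next in 4 M urea/0.1% SDS and last in PBS.
7. I'll release the RNA in 95% formamide, 10 mM EDTA and 1.5 mM biotin, heating for 5 minutes at 50°C and 5 at 90°C, and repurify it.

Today I'll order enough biotin-aniline to run every dish at 5 mM, and write 10 seconds on the protocol sheet.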